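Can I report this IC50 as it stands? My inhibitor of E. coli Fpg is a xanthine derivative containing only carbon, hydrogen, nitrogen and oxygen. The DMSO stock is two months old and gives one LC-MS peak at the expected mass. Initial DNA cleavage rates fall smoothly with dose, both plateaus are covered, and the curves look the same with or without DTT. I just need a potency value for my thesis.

Yes. Stored DMSO stocks are a concern with thiones such as 2-thioxanthine, which can form a disulfide that oxidises Fpg's zinc finger even with DTT present. Your compound has no sulfur, so it cannot form that species, and you need no extra reductant controls on that account.

Normalise the rates to your matched solvent control, fit a four-parameter logistic curve against log concentration, and report the IC50 with a confidence interval from independent repeats. State the enzyme and substrate concentrations and the preincubation time, because the value can depend on them.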